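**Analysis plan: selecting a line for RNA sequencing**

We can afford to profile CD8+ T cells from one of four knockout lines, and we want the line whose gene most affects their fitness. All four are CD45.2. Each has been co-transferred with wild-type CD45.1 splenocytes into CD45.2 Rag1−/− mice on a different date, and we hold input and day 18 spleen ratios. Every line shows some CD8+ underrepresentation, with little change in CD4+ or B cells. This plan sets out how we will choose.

**The existing ratios will not decide the ranking.** Wild-type CD45.2 CD8+ cells can themselves finish at one half to one tenth of their CD45.1 competitors in these hosts, while other lineages hold steady. All four genes could thus be irrelevant, and the line that looks mildest could have a real advantage. We will label the current skews as confounded with congenic background, however consistent they are among recipients.

**New transfers will supply the reference.** Each experiment will test the knockout lines alongside their wild-type CD45.2 littermates, all against one CD45.1 preparation. Hosts, sex, cell dose and harvest day will be matched. We will not subtract a constant from the old data, because the bias varies too much and has been examined in few settings. Pilot wild-type mixtures will show its size and spread in our colony and guide recipient numbers.

**Lines will be scored against concurrent controls.**

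1. We will measure the CD45.2/CD45.1 ratio, R, separately for each lineage at injection and harvest.
2. We will calculate L = log2(R at harvest/R at injection) for each recipient.
3. We will estimate D = mean knockout L − mean littermate L, with experiment as a block, and report its confidence interval. This treats gene and marker effects as multiplicative.
4. We will rank lines by the magnitude of CD8+ D, noting its direction and uncertainty. Lineages whose intervals include zero will be listed as having no detectable effect in this assay.

**Sequencing will wait for confirmation.** The leading line's effect must follow genotype after a marker swap, or after separate transfers of knockout and wild-type cells bearing one marker. A negative separate transfer would leave a competition-dependent defect possible. We will also obtain absolute counts and measure division and death before framing the sequencing around expansion. If no line differs convincingly from its littermates, none will be sequenced on the strength of this assay.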